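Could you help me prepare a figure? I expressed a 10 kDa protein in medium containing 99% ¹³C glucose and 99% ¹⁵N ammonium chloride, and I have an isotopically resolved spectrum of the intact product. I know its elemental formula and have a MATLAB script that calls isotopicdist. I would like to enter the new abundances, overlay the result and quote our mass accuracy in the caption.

Make the overlay with a direct centroid calculator such as emass. Near full enrichment, isotopicdist with only its abundances edited can misplace protein peaks by roughly 15 ppm or more, so your caption could report software error as instrument error. Evidence for that size is limited, so test your own setup and apply no fixed correction. Take the unlabeled monoisotopic mass and add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Once a simulation at 100% reproduces that sum well within 1 ppm, simulate your working enrichment and quote the remaining mismatch.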